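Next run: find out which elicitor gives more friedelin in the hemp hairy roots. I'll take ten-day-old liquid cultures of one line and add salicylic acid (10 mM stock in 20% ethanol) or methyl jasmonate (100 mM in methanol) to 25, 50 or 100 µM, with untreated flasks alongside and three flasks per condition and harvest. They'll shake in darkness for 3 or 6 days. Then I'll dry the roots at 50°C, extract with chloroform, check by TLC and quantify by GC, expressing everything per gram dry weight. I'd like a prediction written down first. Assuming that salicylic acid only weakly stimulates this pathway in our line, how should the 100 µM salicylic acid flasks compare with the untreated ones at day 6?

I predict that the 100 µM salicylic acid flasks will contain about the same amount of friedelin per gram dry weight as the untreated flasks at day 6, or slightly more. With three flasks per condition, the difference may well fall within the scatter.

Friedelin is made by cyclisation of 2,3-oxidosqualene, and weak stimulation of that pathway will add only modestly to the pool already present in ten-day-old roots. Both sets will keep making it over the six days, so the comparison must be with untreated flasks harvested on the same day. Salicylic acid may also slow growth somewhat, so a small gain per gram need not mean more friedelin per flask.

The untreated flasks receive no solvent, so could the ethanol change this prediction? Reaching 100 µM takes a 1:100 dilution of the stock, giving 0.2% ethanol, or roughly 1.6 g/L. That is a single low dose, generally tolerated by root cultures, and it will decline through metabolism and evaporation. It is also a small carbon supplement beside the roughly 20–30 g/L sucrose in typical medium. Ethanol would have to be a potent elicitor or inhibitor at that level to produce a large shift, which is unlikely, although I would not read much into a difference of a few percent.

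On TLC the friedelin spots should look alike, with GC showing at most a modest increase.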